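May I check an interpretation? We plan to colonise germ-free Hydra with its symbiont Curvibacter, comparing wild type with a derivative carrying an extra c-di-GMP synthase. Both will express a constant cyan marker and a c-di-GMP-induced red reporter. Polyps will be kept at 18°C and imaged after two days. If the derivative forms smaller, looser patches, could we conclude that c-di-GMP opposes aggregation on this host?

You would be describing natural behaviour using only cells exposed to the measuring procedure. When that procedure acts on the subject, its effects get credited to biology. Retinal physiologists face this with urethane, an anaesthetic that, by an unknown route, slows the oscillation they are trying to record.

Your exposure is also unequal, since extra c-di-GMP brings extra reporter. In the squid symbiont, a sensor can scatter a high-signal strain's aggregates despite working in culture, probably because it is expressed so heavily. I can only suspect this in Hydra, but it would produce exactly your result, and you would blame the messenger molecule for the sensor's effect.

To support the claim, colonise separate polyps with each strain carrying just constitutive GFP, keeping dose and timing equal. Use these for patch size, number and compactness. If the derivative's patches remain small, your interpretation gains support. If they differ from its sensor version's, discard that version's sizes and ratios, and offer culture readings only as indirect evidence.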